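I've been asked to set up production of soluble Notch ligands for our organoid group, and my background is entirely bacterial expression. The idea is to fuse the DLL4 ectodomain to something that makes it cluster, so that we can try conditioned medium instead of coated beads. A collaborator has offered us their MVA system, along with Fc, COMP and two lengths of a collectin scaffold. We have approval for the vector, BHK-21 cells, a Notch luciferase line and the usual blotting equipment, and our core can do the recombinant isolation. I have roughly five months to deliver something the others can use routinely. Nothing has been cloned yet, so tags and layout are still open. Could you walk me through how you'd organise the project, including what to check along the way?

I'd first test whether soluble DLL4 works at all, because Notch activation needs pulling force and even clustered ligand can inhibit.

Spend six weeks on plasmid transfections of all four fusions, ordered as signal peptide, ectodomain, linker, scaffold and His tag. Give the collectins 50 µg/ml ascorbate. Blot medium and lysate, reduced and unreduced, then titrate on the reporter against coated DLL4, mock medium and a 10 µM DAPT control. Add each to coated DLL4 too, to reveal inhibition.

Then commission two or three recombinants, including your best active collagen-free design even if it ranks lower. Collagenous collectin fusions can screen well yet express poorly from vaccinia, and possibly MVA. Try the shortlist on organoids by month three, and choose by activity per ml from matched recombinant infections, leaving month five for batch testing and frozen aliquots. MVA medium needs validated virus removal, so a stable 293 pool is probably easier routinely.

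If nothing activates in solution, immobilise your DLL4-Fc on protein G beads or in the hydrogel.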